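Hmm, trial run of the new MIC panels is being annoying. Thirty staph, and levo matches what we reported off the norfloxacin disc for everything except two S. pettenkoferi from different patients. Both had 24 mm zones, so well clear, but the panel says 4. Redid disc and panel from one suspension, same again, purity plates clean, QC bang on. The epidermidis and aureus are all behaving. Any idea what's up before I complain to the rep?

I'd hold off complaining, because the panel is probably right. S. pettenkoferi usually gives norfloxacin zones in the mid-30s, so a resistant isolate can drop to 24 mm and still pass the 17 mm screen. Good QC can't reveal a cutoff that fits a species poorly. Less likely, the panel is overcalling their growth.

1. Check the wells by eye, since haze or deposit can fool a reader, and confirm both IDs.
2. Set up levofloxacin and moxifloxacin discs or gradient strips for an answer tomorrow, including a susceptible S. pettenkoferi if available.
3. Send both for reference broth microdilution, ideally with gyrA and parC sequencing. Low reference MICs would justify calling the rep.

Meanwhile, treat both as levofloxacin resistant, have the two patients' reports and treatment reviewed, and test this species directly. If resistance is confirmed, tell EUCAST and retest stored isolates, starting with zones below roughly 30 mm (an unvalidated guide, so check some larger ones too).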